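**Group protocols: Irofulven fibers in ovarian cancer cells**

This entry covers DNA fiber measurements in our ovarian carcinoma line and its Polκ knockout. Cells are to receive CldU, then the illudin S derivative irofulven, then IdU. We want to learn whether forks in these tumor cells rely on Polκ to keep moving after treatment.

Immediate IdU labeling could wrongly suggest that Polκ is dispensable. After illudin S, PCNA-K164R tracks in one human fibroblast line shorten only slightly at first, but significantly 3 h after washout. Irofulven in tumor cells needs its own check.

1. Give both lines CldU, then drug or vehicle, then IdU after 0 or 3 h in drug-free medium, to expose any lag.
2. Compare lengths without requiring contact, since unlabeled DNA intervenes.
3. Distrust negatives until a deficient control shortens.
4. Keep the wait unless drug-dependent shortening separates the lines clearly and equally at both times.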